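Pigment-cell screens are designed to find substances that darken skin. Grown alone, however, the cells lack their neighbours' hormone signals, so an extract that amplifies those signals can leave pigmentation genes unchanged. A trace of hormone, too small to act alone, exposes its activity.

Similarly, a fungal mutant can grow normally at 37°C and fail at 38°C, a temperature that healthy mice approach every night. The standard incubator gives it a clean bill of health. Each test leaves out the circumstance in which the effect matters.

**Exercise**

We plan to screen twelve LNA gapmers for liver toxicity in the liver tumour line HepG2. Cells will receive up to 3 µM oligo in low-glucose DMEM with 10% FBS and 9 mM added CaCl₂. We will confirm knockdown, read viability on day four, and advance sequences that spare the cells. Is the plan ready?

**Solution**

The plan infers harmlessness from one sheltered condition, where an impaired function may never be needed. Even low-glucose DMEM supplies about 5.5 mM glucose, which supports glycolysis. A cell with injured mitochondria could therefore pass, like the fungus at 37°C, and a toxic sequence would advance. Whereas the pigment assay restores a natural signal, here we must impose a demand for respiration.

In Huh-7 hepatoma cells, replacing glucose with galactose makes gapmer-induced death and caspase activation much clearer, probably for this reason. In HepG2, masking is a suspicion to check first. Run known toxic and tolerated gapmers for two to five days in glucose-free DMEM with 10 mM galactose, 10% FBS and 9 mM added CaCl₂, beside matched glucose wells. Adopt galactose if untreated cells stay healthy and the controls separate more clearly.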